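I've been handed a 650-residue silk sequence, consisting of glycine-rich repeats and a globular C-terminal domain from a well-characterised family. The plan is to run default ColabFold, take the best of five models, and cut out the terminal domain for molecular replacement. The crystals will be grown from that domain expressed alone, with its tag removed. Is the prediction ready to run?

Part of this query is the sort of sequence that a search can overlook, leaving a predictor to draw disorder where it merely lacks data. MMseqs2 may give the repeats almost no coverage, probably because it suppresses compositionally biased hits. If I wanted their fold, I would need to examine depth by residue and try Jackhmmer before believing a coil.

That may well happen in this run, but the repeats will be in neither the crystal nor my search model. The loss of coverage concerns them, and the globular domain can still align and fold normally.

I'll run it as planned, extract the terminal domain, trim its low-confidence ends in the usual way, and pass it on for molecular replacement.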